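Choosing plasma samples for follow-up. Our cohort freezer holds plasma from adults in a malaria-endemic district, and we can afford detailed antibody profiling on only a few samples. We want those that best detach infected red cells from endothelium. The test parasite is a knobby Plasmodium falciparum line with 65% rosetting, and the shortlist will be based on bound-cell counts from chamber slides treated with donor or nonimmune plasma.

1. Establish binding by incubating unpurified rings on the endothelium overnight without heparin. Contact then precedes rosetting. Mature parasites arrive already rosetted, or aggregate if purified, leaving little binding to reverse.
2. Confirm that untreated wells exceed a nonbinding control, because this approach has not worked in every laboratory.
3. Gently add plasma for an hour.
4. Invert the dechambered slide on supports in warm, bicarbonate-free RPMI for 30 minutes, letting loose cells fall. Manual washing strips these weakly held cells and mimics detachment.
5. Fix, count and rank by reduction relative to nonimmune plasma.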